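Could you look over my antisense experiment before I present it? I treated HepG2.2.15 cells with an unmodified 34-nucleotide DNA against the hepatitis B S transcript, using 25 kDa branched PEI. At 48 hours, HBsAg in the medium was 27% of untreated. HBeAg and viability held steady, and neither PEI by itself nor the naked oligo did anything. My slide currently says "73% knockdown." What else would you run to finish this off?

Hold that slide until you have tested a non-targeting 34-mer complexed with PEI. Branched PEI carrying DNA of this size can remove about half the secreted HBsAg regardless of targeting, while sparing viability and HBeAg. The activity needs both ingredients together, so your controls would miss it, as would PEI with a plasmid.

1. Make the control single-stranded and unmodified, and use the same dose and PEI-to-DNA mass ratio as for your antisense.
2. Titrate both complexes side by side. Simply using less may not help, because the background can stay flat across doses.
3. At each dose, calculate 1 − T/C from the targeting and control signals. If the control reads 45% of untreated, your specific knockdown is 1 − 27/45, or 40%. Show both readings too, since the formula assumes that the effects multiply.
4. Check that the target RNA falls relative to that control.
5. Repeat with another carrier whose control stays near untreated, verifying delivery with a fluorescent oligo.

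If only HBsAg falls, and only with PEI, the complex is the likely cause.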